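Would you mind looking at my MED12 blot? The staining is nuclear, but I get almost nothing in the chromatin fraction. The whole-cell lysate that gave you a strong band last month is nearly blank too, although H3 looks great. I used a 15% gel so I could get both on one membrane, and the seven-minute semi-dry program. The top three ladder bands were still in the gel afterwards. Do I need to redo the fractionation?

Probably not. This looks like a transfer failure. MED12 is about 240 kDa, so it barely enters a 15% gel and has little chance of leaving it in seven minutes. The retained ladder bands and nearly blank positive control both point that way, while H3, at about 15 kDa, transfers easily.

Rerun your existing fractions with these changes:

- Use a 3 to 8% Tris-acetate gel or a 6% Tris-glycine gel, running until the 250 kDa marker is well into it. Load equal cell equivalents of each fraction, plus 20 to 30 µg of that whole-cell lysate.
- Wet transfer to 0.45 µm PVDF overnight at 30 V in the cold room. Use Tris-glycine buffer with 10% methanol and 0.05% SDS to help large proteins leave the gel.
- Run H3 separately on a 15% gel with your current transfer, since it will run off a low-percentage gel.

If you need both on one membrane, use a 4 to 20% gradient and 0.2 µm PVDF, with a chilled wet transfer at 100 V for about 90 minutes. If semi-dry is your only option, use the low-percentage gel and the high molecular weight program.

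Before spending antibody, check that the top ladder bands have transferred and that Ponceau shows protein near 250 kDa. Coomassie staining the gel will reveal what stayed behind. Then read the whole-cell lane first:

- If it is strong and MED12 appears in chromatin, you're done.
- If it is still weak despite good transfer, try fresh lysate and a fresh antibody dilution.
- If it is strong but chromatin remains blank, look in the soluble fractions. Nuclear staining doesn't necessarily mean tight chromatin binding, and Mediator can wash off during extraction. That would be the time to repeat the fractionation with less salt.

If the chromatin sample is viscous, sonicate it before loading so that it pipettes accurately and enters the gel.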